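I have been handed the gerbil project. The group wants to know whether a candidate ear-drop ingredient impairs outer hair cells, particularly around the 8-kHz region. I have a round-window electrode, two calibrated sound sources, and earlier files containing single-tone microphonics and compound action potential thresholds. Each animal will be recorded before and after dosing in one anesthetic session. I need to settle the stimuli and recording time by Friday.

I need something local, and the ordinary microphonic pools too many cells. I can saturate one region with a suppressor tone and see what disappears from the response to a probe. That residual is CM(probe) − CM(probe + suppressor), using complex amplitudes at the probe frequency.

My first instinct is to put both tones near 8 kHz. But that selects the probe's peak, where rapidly changing phase makes the currents mostly cancel. The chinchilla rule of thumb at 4 kHz is a residual 18 dB below the probe-alone signal. Ripples in our old spectra would not reassure me, because even that weak component can make 2-dB ripples.

With a suppressor at 2.1 times the probe frequency, I would select more basal cells responding nearly together, and expect something nearer 8 dB down. The suppressor determines the location, so it stays at 8 kHz and my probe goes to about 3.8 kHz. I will start them at 55 and 30 dB SPL respectively, one per speaker. A much stronger suppressor might hide the gain loss I am looking for.

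How long will it take? Assuming independent noise, preserving signal-to-noise at D dB down requires 2 × 10^(D/10) times the averages. A five-second recording becomes about a minute per condition at 8 dB, or over ten minutes at 18. That settles the spacing.

Still, these figures have thin support from noise-damaged chinchillas, and I cannot assume they hold for gerbils or drugs. I will measure D at several neighboring frequencies before dosing. Half the difference between repeats will give me the noise. I want baselines at least 6 dB above it and agreement within about 5 dB.

Then I will sweep both tones at the fixed ratio, dose, and sweep again, plotting change against suppressor frequency. I will check its alignment with another ratio and with action potential threshold shifts. If any probe falls below about 2 kHz, I will look for steep phase slopes suggesting neural pickup.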